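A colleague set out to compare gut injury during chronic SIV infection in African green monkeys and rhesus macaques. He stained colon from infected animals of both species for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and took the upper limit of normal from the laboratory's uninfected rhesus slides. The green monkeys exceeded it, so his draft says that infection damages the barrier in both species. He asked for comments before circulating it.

Applying one normal limit to every slide is common practice, but this limit would also condemn healthy green monkeys. Without any infection, their lamina propria holds more LPS and MPO-positive cells than that of healthy rhesus, reaching levels seen in some chronic rhesus infections. Their epithelium is nevertheless intact, and their peripheral nodes contain almost no LPS. Local staining includes uptake, retention and resident cells, so the draft has not demonstrated injury.

The essential revision is to add uninfected green monkeys, stained in the same batch. Existing baseline evidence is thin, and diet or microbiota may affect it. He should average percent positive area over 9–12 fields at 200× and ask whether infection shifts each species beyond its own normal variation.

He should then trace three or four stitched claudin-3 stretches at 100×, reporting 100 × damaged length / total length. Colon and axillary nodes need both LPS and E. coli stains, backed by plasma markers such as soluble CD14. His claim stands if staining rises alongside epithelial breaks and distant spread.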